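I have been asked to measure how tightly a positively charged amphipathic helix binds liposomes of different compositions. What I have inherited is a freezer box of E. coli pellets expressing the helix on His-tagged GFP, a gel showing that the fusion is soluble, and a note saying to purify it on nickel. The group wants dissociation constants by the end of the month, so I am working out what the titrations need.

A rushed prep could give me constants calculated from concentrations of mostly host protein. Cationic fusions often slip through nickel columns, perhaps with their tags obscured. I will bring the unspun lysate to 0.2% sarkosyl, mix gently for 15–18 hours at room temperature, then clarify, load and elute with imidazole plus 0.2% sarkosyl. That should improve capture and preserve folding. Evidence is narrow, so I will compare flow-through losses with an untreated portion. Since detergent disturbs liposomes, I must dialyze thoroughly, then verify purity, integrity and brightness before titrating.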